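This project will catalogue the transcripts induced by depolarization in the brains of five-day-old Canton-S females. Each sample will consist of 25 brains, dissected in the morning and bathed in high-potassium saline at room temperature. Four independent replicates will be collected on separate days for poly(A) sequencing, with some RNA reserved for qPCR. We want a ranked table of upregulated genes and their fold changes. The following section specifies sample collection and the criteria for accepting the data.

The primary harvest will follow 90 minutes of continuous exposure, with immediate lysis. Dissected brains induce activity genes more slowly in KCl than after optogenetic or thermogenetic firing, so the customary 60 minutes would produce a small catalogue dominated by stress genes.

The bath will contain 88 mM KCl, with the added KCl replacing an equal concentration of NaCl. The main contrast will be against brains kept in normal saline for 90 minutes. Freshly dissected brains will reveal changes caused by incubation itself.

Support for this timing is limited, and induction may peak later. Spare tissue will therefore be sampled at 60, 90 and 120 minutes to find the earliest point at which activity markers clearly exceed controls and stress genes cease to dominate.

Acceptance requires an hr38 cycle shift, equal to log2(fold change), well beyond replicate scatter. Weak hr38 and sr alongside prominent heat-shock genes will prompt a later harvest. Leading candidates will be retested with optogenetic stimulation before we describe them as generally activity-regulated, because many responses depend on the stimulus.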